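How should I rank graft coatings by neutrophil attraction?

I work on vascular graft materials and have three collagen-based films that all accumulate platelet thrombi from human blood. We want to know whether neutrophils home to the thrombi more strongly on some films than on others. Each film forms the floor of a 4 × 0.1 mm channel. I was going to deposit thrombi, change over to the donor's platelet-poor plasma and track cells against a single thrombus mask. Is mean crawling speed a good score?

Best answer: Speed alone cannot show homing, but the changeover is the bigger problem. Directed crawling seems to rely on signals shed as fresh platelets join a thrombus. Removing blood can leave healthy cells sluggish and aimless, making all three films look equally inert. You cannot assume plasma preserves the response, since the separate roles of platelets, red cells and plasma are unsettled.

Stain fresh hirudinated blood with DiOC6 (1 µM) and Hoechst (2 µg/mL), and pump it for thirty unbroken minutes, imaging the last twenty. Your channel needs 40 µL/min to give 100 s⁻¹, or 1.2 mL plus dead volume. Replace the single mask with a series that follows thrombus growth.

Score crawling cells by their upstream bias and their distance from thrombus edges. Judge those distances against an equal number of random tracks, matched for length and speed, in the same field, because a crowded film puts any cell near a thrombus.

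Your films may behave differently from plain fibrillar collagen, so include a 0.2 mg/mL coating of it as a positive control for every donor.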